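Ninety minutes in formalin makes a rat's eye firm enough for the retina to lift off cleanly. I'd have expected that soak to ruin any measurement of drug in the tissue, yet pigmented eyes lose surprisingly little. Albino eyes lose more, and the reasons aren't established.

I've also been reading about tuberculosis bacteria stained with two dyes, one marking live cells and one marking damaged ones. Formaldehyde afterwards kills the bacteria but preserves the staining, so a healthy culture still reads almost entirely live. I see no shared chemistry, only that the thing detected can outlast the specimen.

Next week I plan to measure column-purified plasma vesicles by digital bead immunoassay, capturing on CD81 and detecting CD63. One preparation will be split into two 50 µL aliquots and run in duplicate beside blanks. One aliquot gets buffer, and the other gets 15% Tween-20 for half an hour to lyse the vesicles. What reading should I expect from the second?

I was about to write "background", but that assumes that destroying an object destroys whatever is detected in it. A small, durable part may be all the instrument needs. Tween-20 is my fixative, and my surviving drug or dye is any scrap of membrane bearing both proteins. If those scraps register, I could dismiss a good preparation as containing no vesicles.

The reading only suggests persistence. It's a particular fact about this assay that Tween-20 can raise the signal, to nearly threefold at 15%, probably because each vesicle yields several countable pieces. The evidence is thin, so I'll expect a rise without relying on its size.

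For a negative control, I'll sonicate a third aliquot for about 20 minutes, cooled and without detergent. As sonicators differ, I'll first try 0, 5, 10, 20 and 30 minutes at equal vesicle input, and keep the shortest time at which the signal levels off near the blank.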